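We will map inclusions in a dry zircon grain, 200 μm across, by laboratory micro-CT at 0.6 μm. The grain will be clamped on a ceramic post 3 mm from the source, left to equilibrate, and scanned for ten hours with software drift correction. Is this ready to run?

A long stay near the source can warm a sample, which matters most when warmth changes its shape, since software can realign a displaced object but cannot undo its collapse. That is probably why single-cell layers in moist embryos blur at this resolution, and why their tubes are wrapped in reflective Mylar.

Such damage requires something soft, however, and you have a refractory crystal on a ceramic support. A few degrees will expand the whole grain by only nanometres, far below one voxel. Any movement of the mount carries the grain along as a rigid body, which your drift correction already handles. Run it as written, without wrapping.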